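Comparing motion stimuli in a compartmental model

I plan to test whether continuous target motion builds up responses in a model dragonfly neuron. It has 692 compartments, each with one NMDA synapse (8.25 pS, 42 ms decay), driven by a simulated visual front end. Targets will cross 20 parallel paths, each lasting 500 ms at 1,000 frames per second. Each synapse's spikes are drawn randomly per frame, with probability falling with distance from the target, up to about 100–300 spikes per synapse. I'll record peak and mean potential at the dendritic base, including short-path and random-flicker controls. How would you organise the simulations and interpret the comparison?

Your signal starts as a target position, becomes a spike probability, and then becomes a random spike train, which is where chance could first obscure it. A synapse receiving 100–300 spikes has a count variation of roughly 6–10% at most. With a few dozen independently driven synapses, that falls to roughly 1–2%, and the 42 ms decay smooths the frame-to-frame fluctuations. Peaks will be somewhat noisier, especially near a regenerative threshold, but chance should only rival differences of a few percent.

Each spike then adds conductance, which accumulates and passes more current as depolarisation relieves the magnesium block. Some charge leaks away before reaching the base, particularly from distal branches. Paths can therefore differ substantially through location alone, and long paths can beat short ones simply by delivering more spikes. Neither undermines your design, provided you compare matching locations and match the flicker input. Saving the front-end output will also reveal any build-up that precedes the dendrite.

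I would generate and store the inputs first, using around ten seeds for each of the 20 paths, and start every run from rest. Make the short paths segments of the long ones at the same speed, and make flicker by shuffling the same positions in time, checking that spike totals remain comparable after the front end. Save the full voltage traces, calculate baseline-subtracted peak and mean over matched windows, and compare conditions within each path. Then repeat with the magnesium block fixed at its resting value.

The comparison should work as planned, with spike randomness contributing little. A larger response at the same location after a long approach, exceeding both controls, indicates build-up from continuous motion. If that advantage shrinks with the block fixed, NMDA voltage dependence contributes. If continuous motion and matched flicker agree, ordinary summation is sufficient.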